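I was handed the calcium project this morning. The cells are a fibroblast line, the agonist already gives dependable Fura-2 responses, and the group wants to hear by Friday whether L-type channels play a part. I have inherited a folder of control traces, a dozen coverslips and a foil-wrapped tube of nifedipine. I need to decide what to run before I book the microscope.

Most people would pretreat and then start recording. But nifedipine alone might raise Ca²⁺, and I could mistake a shifted baseline or depleted stores for block. The evidence is thin, so I'll look for myself.

I'll start with about 50 mM KCl, exchanged for NaCl. If only the agonist works, L-type channels are unlikely. If potassium works too, I'll image fresh cells for two untreated minutes, then right through ten minutes of 1 µM nifedipine or vehicle. I'll add agonist only if that trace stays flat. A rise means trying an unrelated blocker, screened the same way.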